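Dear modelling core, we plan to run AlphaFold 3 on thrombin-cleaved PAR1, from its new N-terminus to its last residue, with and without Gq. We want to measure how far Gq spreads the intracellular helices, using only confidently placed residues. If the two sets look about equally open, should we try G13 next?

Before changing partners, consider whether your receptor-only run really lacks one. When a system provides its own version of an input, adding more achieves little. Some rhinoceros stem cells need no second dose of the growth factor BMP4 to become germ-cell precursors, possibly because the first culture stage supplied enough.

Your hidden supply could be the disordered C-terminal tail. AlphaFold 3 can tuck it into the G protein cavity, probably holding the helices apart, so Gq would seem to matter less than it does.

Ignoring low-confidence residues won't undo that. End the input just after helix 8 and repeat both runs, each with 20 seeds of five models. Check that helix 8 still folds, then compare the receptor-only sets. Any opening that vanishes with the cut implicates the tail, but expect this form to stay largely open, probably because its new N-terminus is a built-in agonist, a second internal supply that switching to G13 would not remove.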